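How can something work and still fail its test? AirID, an enzyme that tags nearby proteins with biotin, looks inactive if judged by whether it tags itself. That also requires accessible attachment sites, which it may lack.

A T cell can likewise recognise a normal cell yet make almost no TNFα, probably because this cytokine takes more stimulation than recognition alone. Each assay puts a second hurdle after the event being sought.

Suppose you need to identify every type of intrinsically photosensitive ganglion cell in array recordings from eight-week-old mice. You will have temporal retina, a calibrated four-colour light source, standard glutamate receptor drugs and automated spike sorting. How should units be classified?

The customary test, firing under synaptic blockade, has such a hurdle too. Melanopsin current, like catalysis or recognition, may be present without yielding the scored output, probably because weak currents only modify existing firing. About two thirds of candidates can be lost. Reports conflict, so check your own yields. Keep blockade nonetheless, because the alternative misses most of its cells, probably M1.

1. Dark-adapt for 90 minutes. Without drugs, interleave ten 10 s steps each of melanopsin-high and melanopsin-low spectra, cone-matched and both rod-saturating.
2. Require greater late firing to the high spectrum without an equivalent onset difference.
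3. Add 80 µM DNQX and 130 µM DL-AP4, then test 10 s steps at 460 nm.
4. Accept units passing either test (p < 0.0025) as putative, estimating false positives in melanopsin knockouts.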